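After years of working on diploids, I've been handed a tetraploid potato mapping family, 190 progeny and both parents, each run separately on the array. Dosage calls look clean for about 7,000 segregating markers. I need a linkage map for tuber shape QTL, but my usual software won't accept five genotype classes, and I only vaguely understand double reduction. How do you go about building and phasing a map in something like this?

I'd use polymapR in R, which takes dosages from 0 to 4, followed by polyqtlR for the QTL scan. Your family size and marker number are ample.

1. Check parental dosages against progeny segregation with checkF1. Remove markers and individuals with more than about 10% missing calls, look for duplicates and off-types, and bin identical markers.
2. Convert markers to their simplest segregation types, then cluster the simplex by nulliplex markers in each parent across LOD thresholds of roughly 3 to 10. These segregate 1:1, and coupling linkages identify individual homologues, ideally 48 per parent.
3. Join homologues into 12 chromosomes using duplex by nulliplex markers, and connect the parents through simplex by simplex markers.
4. Assign the remaining markers to homologues by linkage. This is the phasing step, which tells you which of each parent's four copies carry each allele.
5. Order markers with MDSMap, remove poorly fitting ones and repeat. Expect roughly 80 to 130 cM per chromosome, with much longer maps suggesting genotyping errors. Compare against the DM reference, where a plateau around each centromere is normal.
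6. Estimate inheritance probabilities in polyqtlR, scan with a threshold from 1,000 permutations, and inspect homologue effects at each peak.

Double reduction happens when four homologues pair as a multivalent and, after a crossover, two copies of the same sister chromatid segment reach one gamete. An Aaaa parent can then produce an AA gamete. It is near zero at centromeres and rises to several percent towards the tips. You can safely build the map assuming random bivalent pairing, then allow double reduction in the QTL analysis.

MAPpoly with QTLpoly is the best alternative if homologues stay fragmented, since its multipoint approach makes better use of higher dosage markers, although it runs more slowly.

Look first at chromosome 10, where the major shape locus Ro lies. If it segregates, fit it as a cofactor to reveal smaller QTL.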